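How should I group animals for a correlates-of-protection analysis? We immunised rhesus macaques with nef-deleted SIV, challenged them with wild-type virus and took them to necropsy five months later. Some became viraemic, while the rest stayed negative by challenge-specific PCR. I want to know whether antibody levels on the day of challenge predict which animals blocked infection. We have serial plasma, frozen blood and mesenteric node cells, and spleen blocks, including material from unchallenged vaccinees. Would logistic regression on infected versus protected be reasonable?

Check the outcome variable before fitting anything. Your PCR-negative group may include animals that became infected and then suppressed the virus, so the regression could confuse blocking infection with controlling it. Nef helps separate them, because only the challenge virus could supply the part your vaccine lacks.

1. Complete vaccine-specific and challenge-specific PCR on plasma, tissue DNA and cell-associated RNA, reserving live cells. Compare anti-p27 titres before and after challenge, remembering that controlled infection may leave them flat.

2. Stimulate mesenteric node cells with Nef 15-mers overlapping by 11 residues, omitting anything the vaccine can encode. Use 5 µg/ml for about 14 hours with costimulation and a secretion inhibitor, then stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

3. Subtract the medium-only percentage from the stimulated percentage for each cytokine combination. Begin with a 0.01% cutoff, raising it if events are few or if unchallenged vaccinees or pre-challenge cells exceed it.

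4. Stain spleen with an antibody specific for wild-type Nef, and score it blind against uninfected, vaccine-only and challenge-only sections. Signal may be diffuse. Test T cells regardless of staining, because memory can remain after antigen disappears.

5. Code confirmed challenge viraemia as overt superinfection. Code aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid as probable controlled or cleared infection. Reserve "no evidence of infection" for valid negatives throughout with no antibody boost. Otherwise negative animals with missing or borderline results are indeterminate.

Now compare your antibody levels across the three main groups, keeping the trace-only animals separate. These assays have little validation and unknown error rates, so check whether your conclusion survives dropping calls based on one assay. Traces do not establish ongoing replication, and negatives do not prove sterilising immunity. The approach fails if the vaccine has repaired its deletion or expresses the tested epitopes.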